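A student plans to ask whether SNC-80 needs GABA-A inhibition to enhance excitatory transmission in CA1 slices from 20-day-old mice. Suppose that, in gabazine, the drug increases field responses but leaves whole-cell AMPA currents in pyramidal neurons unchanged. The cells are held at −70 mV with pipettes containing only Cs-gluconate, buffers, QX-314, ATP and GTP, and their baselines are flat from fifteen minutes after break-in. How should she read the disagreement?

Question 1. Most people would first trust the whole-cell result, since voltage clamp seems cleaner and the baseline is flat. Why is that unsafe?

Field recordings preserve the neurons' polyamines, whereas her pipette washes out small molecules and supplies no spermine. Without intracellular spermine, AMPA currents in these cells can exceed twice their initial amplitude within about ten minutes, even at −70 mV, and SNC-80 then looks ineffective. A baseline beginning at fifteen minutes shows only the plateau. With spermine, SNC-80 produces postsynaptic enhancement that persists in gabazine. Relief of polyamine block is one possible explanation, alongside greater receptor conductance or number.

Question 2. How should she redo the experiment?

Above all, she should add 100 µM spermine to the internal. Because the findings are not uniform across labs, she should interleave those cells with spermine-free ones. Drug and vehicle cells within each group need identical internals, since spermine influences other channels.

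She can stay at −70 mV, bathe the slices in 10 µM gabazine and 50 µM AP5, and evoke responses near 20% of maximum at intervals of 6–10 seconds. She should save sweeps from break-in onward and compare the first 30 seconds with the 10–15 minute window. She should then apply 1 µM SNC-80, avoiding any pathway in which long-term potentiation has been induced, as that can also hide the effect.

Question 3. Suppose the spermine-filled cells hold steady and respond to SNC-80, while the others grow early and do not respond. What should she conclude?

That pattern would show that her original negative result came from the internal solution. Since enhancement occurs in gabazine with both recording methods, it does not require GABA-A disinhibition in her slices. It would not settle the disputed case of µ agonists. She should report the conclusion for SNC-80 and rerun her other spermine-free negative experiments with the supplemented internal.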